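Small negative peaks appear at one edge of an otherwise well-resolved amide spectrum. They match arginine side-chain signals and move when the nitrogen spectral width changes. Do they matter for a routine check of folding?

No, they don't matter for a folding check. These are aliased arginine side-chain NH signals. Their nitrogens resonate near 85 ppm, outside the usual amide window, so they appear at a false position that changes with the spectral width. The negative sign is normal when acquisition starts with a half-dwell delay, which inverts peaks aliased once.

Judge folding from the backbone peaks, looking for good proton dispersion, fairly even intensities and roughly one peak per nonproline residue. Leave the arginine signals out of that count, along with the asparagine and glutamine side-chain pairs and tryptophan indoles.

You only need to change anything in two cases:

- If they overlap a backbone peak and could cancel it, change the nitrogen width by a few ppm to move them clear.
- If you want their true shifts, subtract the nitrogen spectral width in ppm from their apparent position, or record one spectrum covering about 75 to 135 ppm with more increments to preserve resolution.

Otherwise, keep the settings and carry on.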